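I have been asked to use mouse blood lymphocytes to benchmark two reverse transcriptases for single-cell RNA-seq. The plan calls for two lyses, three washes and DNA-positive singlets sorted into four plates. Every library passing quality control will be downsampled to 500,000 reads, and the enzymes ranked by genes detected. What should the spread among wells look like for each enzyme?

Most people would ask about unequal sequencing depth, but downsampling takes care of the totals. What bothers me is that the wells count as comparable because each is called a singlet. A method that can't tell two things apart returns one, with the properties of both. I remember that clustering neural responses can undercount the task variables they encode, probably partly because correlated ones fall together. That is only a likeness of logic, but it makes me ask what my gate can't distinguish.

It can't reliably tell a lymphocyte from a lymphocyte plus a reticulocyte, since both contain one nucleus. The second well would spend part of its 500,000 reads on globin and could show fewer genes. I might blame that scatter on an inconsistent enzyme, or mistake a chance imbalance for better sensitivity.

So I should expect a mixture. Despite all this cleanup, roughly 40% of passing wells can contain haemoglobin transcripts, a few at very high levels. The evidence is slim, and co-sorted red cells are only the probable source. I'll score each well by its mean log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and record the globin fraction. If the histogram has valleys, I'll cut there, treating the tiers as categories and not cell counts. Then I'll compare the enzymes with tier as a covariate.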